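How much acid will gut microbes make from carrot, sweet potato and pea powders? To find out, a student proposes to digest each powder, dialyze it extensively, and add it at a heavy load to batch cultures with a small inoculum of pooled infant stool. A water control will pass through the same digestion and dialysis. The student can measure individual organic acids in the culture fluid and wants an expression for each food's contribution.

The detail that matters is the heavy load of digest. Such cultures often contain food-dependent amounts of acid at the first sample, which most likely arrive with the digests despite dialysis. The expression must therefore allow each vessel its own starting value.

For one acid in one vessel, let P be the amount produced and U the amount used per liter after the first sample. Then:

C(t) = C(0) + P − U.

Write this for a food, f, and the water control, w, and subtract:

Cf(t) − Cw(t) = [Cf(0) − Cw(0)] + [(Pf − Uf) − (Pw − Uw)].

The left side is the familiar endpoint excess. On the right, the second bracket is the extra gain that the student wants, and the first is the starting gap. The endpoint excess overstates the gain by exactly that gap. Replication cannot average it away, and it can differ among carrot, sweet potato and pea.

Moving the gap to the other side, with ΔC = C(t) − C(0), gives:

ΔCf − ΔCw = (Pf − Uf) − (Pw − Uw).

The procedure follows from these terms.

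1. Measure C(0) in every vessel, including the control, immediately after inoculation. Spin each sample cold at once and freeze its supernatant at −80 °C, since acid formed before the sample is stopped counts toward the baseline.

2. Measure C(t) in the same vessels with the same handling.

3. Calculate ΔC for every acid and vessel, and subtract the control's mean ΔC from each food's mean.

P and U occur only as a difference, so the result is a net change and can be negative. The expression reduces to endpoint subtraction when the measured gap is negligible beside the effect. Without C(0), the two brackets cannot be separated, and only final concentrations can be reported. The student should therefore collect the initial samples and present ΔCf − ΔCw alongside each food's baseline.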